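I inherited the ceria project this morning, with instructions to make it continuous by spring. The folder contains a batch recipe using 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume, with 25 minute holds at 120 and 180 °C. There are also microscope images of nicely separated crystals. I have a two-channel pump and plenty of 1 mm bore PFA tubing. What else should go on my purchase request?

Most people would start by pumping the recipe straight through, but that would plug my tubing. My next instinct would be to add water segments and buy a regulator to keep them liquid. I should resist that purchase, because boiling seems to be what keeps the line open. Steam is thought to shove the organic droplets along while crystals grow inside them.

So I need a T-fitting, kept at room temperature, to combine 2 mL/min of precursor with 1.5 mL/min of water. I will wind three 3 m coils, two for the existing temperatures and one for cooling, without trying to match the long holds. The open end gets clamped into a vented bottle, shielded inside the hood. The yellow solid should collect beneath an emulsion, and I will wash it with ethanol and cyclohexane.

Steam makes volume divided by flow a misleading clock, so I also need a tracer. I anticipate similar but bigger crystals, which I will check against the folder. Long-term fouling is unknown, so I will watch timed fractions for drift.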